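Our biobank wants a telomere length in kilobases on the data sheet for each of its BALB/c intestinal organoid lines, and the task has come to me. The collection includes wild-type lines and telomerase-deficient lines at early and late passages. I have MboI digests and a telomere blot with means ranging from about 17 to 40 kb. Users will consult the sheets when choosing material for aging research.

Readers will take my numbers as repeat lengths, but each fragment also contains subtelomere up to the nearest cut. In C57BL/6 DNA cut with HinfI, that adds roughly 10 kb, enough to make short telomeres look twice as long or more. That figure is not established for my strain and enzyme, so I need my own estimate.

I will measure the digests fluorometrically and rerun equal amounts on one pulsed-field gel. For each lane, background-subtracted intensities ODᵢ at lengths Lᵢ give total signal I = ΣODᵢ and mean length M = I/Σ(ODᵢ/Lᵢ). Since the probe detects only repeats, fitting M = S + kI gives the average nontelomeric length as the intercept S. I must check linearity, remembering that loading errors and interstitial repeats can skew the fit. The shortest samples will also go on a constant-field 0.7% gel to reveal small fragments.

Each sheet will lead with M − S and its uncertainty, followed by the raw mean. Any line close to S will go for nanopore sequencing.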